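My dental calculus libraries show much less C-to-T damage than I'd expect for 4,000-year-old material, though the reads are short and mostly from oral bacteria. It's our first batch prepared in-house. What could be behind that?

With a first in-house batch, I'd suspect the library preparation is hiding the damage, most likely through the polymerase. Short reads from oral bacteria are reassuring, although they don't prove age by themselves.

1. The indexing enzyme may not read uracil. Standard Q5, Phusion and similar proofreading enzymes stall on it, so mostly undamaged strands amplify. Use PfuTurbo Cx, KAPA HiFi Uracil+ or AmpliTaq Gold for the first amplification.
2. The protocol may include UDG or USER. Partial treatment leaves damage mainly at the terminal base, and full treatment removes nearly all of it. The USER step that opens NEBNext hairpin adapters is easy to overlook. Omit the treatment, switching adapters if necessary. In topoisomerase-based single-stranded preparations, digesting dimers with UDG and APE 1 can erase the 3′ C-to-T rise while leaving the 5′ rise, even after the strand has been copied. There, replace the adapter's uracil with a dSpacer and drop both enzymes, accepting more dimers at very low input.
3. The analysis may be removing the signal. End trimming, soft clipping, quality rescaling and strict mismatch limits can all reduce it. Remap reads with only the adapters removed to an abundant species such as Tannerella forsythia, using bwa aln with -n 0.01 and -l 1024, then run mapDamage.
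4. The damage may really be low. Calculus can preserve DNA well, particularly at cold or dry sites, so compare with similar material rather than going by age alone.

Start by reading the reagent list, then put a published untreated calculus dataset through your pipeline. If its damage disappears too, the problem is computational. Otherwise, look at your curves from both ends. A drop straight after the first base suggests partial UDG, while a low but smooth decline is more consistent with good preservation. If you have enough human reads, damage persisting at CpG sites points to uracil removal or polymerase stalling, because deaminated methylcytosine becomes thymine and escapes both.

The decisive bench test is to rebuild one or two libraries without UDG and with a uracil-tolerant enzyme, alongside an extract known to show damage. If only the polymerase was wrong, simply reindex any leftover unamplified library. Reamplifying the PCR product won't bring the damage back, though those libraries remain useful for taxonomic profiling.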